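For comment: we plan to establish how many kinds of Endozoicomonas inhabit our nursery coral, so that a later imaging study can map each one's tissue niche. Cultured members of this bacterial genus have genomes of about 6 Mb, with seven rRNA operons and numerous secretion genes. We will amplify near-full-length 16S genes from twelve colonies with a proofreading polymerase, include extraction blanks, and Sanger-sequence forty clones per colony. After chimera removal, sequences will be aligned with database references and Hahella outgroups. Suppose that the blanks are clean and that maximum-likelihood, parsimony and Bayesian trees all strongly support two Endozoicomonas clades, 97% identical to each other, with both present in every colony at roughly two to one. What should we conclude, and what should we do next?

Your trees would establish two kinds of 16S sequence, so the question is what else could produce them besides two kinds of bacterium. A 3% difference is about 45 positions in a near-full-length gene. A proofreading polymerase should introduce less than one error per clone, and would not repeat the same 45. Contamination is unlikely with clean blanks, and chimeras need divergent parents in the first place. The sequences are therefore probably real, although agreement among three tree methods says nothing about which cells carry them.

The ratio is more revealing. With forty clones, sampling alone moves a two-thirds share by about seven or eight percentage points, so roughly two to one in all twelve colonies leaves little room for biological variation. Two populations growing in separate animals could easily drift severalfold apart. Shared nursery stock or tightly regulated niches might hold them steady, but a single chromosome would do it automatically. If your organism has seven operons like its cultured relatives, a five-to-two split gives 71% and a four-to-three split gives 57%. Either could resemble your result after modest amplification bias.

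Against this, gene conversion usually keeps copies within about 1% of each other. However, larger differences do occur in bacteria with many operons, so 3% cannot exclude one genome. More clones would only sharpen the ratio. Going straight to imaging could also mislead you, because probes might label the same cells, or an unevenly expressed variant might masquerade as a population with its own niche.

I would conclude that there are two 16S types and an undetermined number of organisms. I lean towards one dominant organism carrying both, though two remain quite possible. Before designing niche probes, obtain long-read genomes from bacterial aggregates enriched from a few colonies, using reads that span each operon into its unique flanks. Both types on one chromosome, with a single set of single-copy genes, would mean one kind. Separate genomes, each carrying its own type, would give you two kinds to map.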